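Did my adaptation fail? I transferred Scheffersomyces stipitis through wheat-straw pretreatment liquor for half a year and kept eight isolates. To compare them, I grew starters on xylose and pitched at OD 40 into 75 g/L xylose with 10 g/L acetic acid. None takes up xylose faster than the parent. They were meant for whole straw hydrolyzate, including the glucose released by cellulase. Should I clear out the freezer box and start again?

Calling this a failure would treat a test of already induced cells as a test of the whole job. In your hydrolyzate, the yeast uses glucose first and then has to turn on xylose metabolism while coping with acetic acid. Your starters let it skip that step. A parent can lose much of its rate after growth on glucose while an adapted isolate holds steady, which can flip their order.

Repeat the assay with each strain, parent included, grown separately on 50 g/L glucose and 50 g/L xylose. Collect at matching stages before the sugar is gone, wash without sugar, and pitch immediately. Include 0, 5, 10 and 15 g/L acid at equal pH and aeration.

Calculate q = xylose consumed per liter / (time × mean biomass per liter), from pitching to a shared time before any culture finishes. Make two rankings, and use q(glucose-grown)/q(xylose-grown) to see who switches well. For your feed, give the glucose-grown ranking priority and verify it in straw hydrolyzate.

Reversal has only limited evidence behind it, but this rerun will tell you whether your isolates are worth keeping.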